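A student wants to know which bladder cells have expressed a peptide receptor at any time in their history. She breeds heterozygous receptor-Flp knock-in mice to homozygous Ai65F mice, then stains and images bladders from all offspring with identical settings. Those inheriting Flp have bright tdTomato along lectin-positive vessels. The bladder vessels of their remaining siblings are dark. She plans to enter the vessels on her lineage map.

Begin with how a cell comes to make tdTomato. Either Flp removes the stop cassette, in that cell or an ancestor, or the reporter's own promoter yields protein without Flp. For any organ and cell type, therefore:

Total labeling = Flp-dependent labeling + Flp-independent labeling.

In Ai65F, the last term can be substantial in vessels of the bladder, trachea and gut, although the evidence is only qualitative. Because it can recur in every animal, replication cannot remove it. Estimating it requires the same organ from mice carrying the reporter alone.

This breeding scheme has already supplied those mice. Every offspring has one reporter copy, all were processed alike, and siblings without Flp have dark bladder vessels. The last term is thus negligible, and the labeling depends on the driver.

She should enter the vessels as planned. Since cassette removal is permanent, the entry means current or past driver activity, which answers her question. Since removal needs enough Flp, and its efficiency can differ between tissues, the entry makes no claim about cells that stayed dark.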